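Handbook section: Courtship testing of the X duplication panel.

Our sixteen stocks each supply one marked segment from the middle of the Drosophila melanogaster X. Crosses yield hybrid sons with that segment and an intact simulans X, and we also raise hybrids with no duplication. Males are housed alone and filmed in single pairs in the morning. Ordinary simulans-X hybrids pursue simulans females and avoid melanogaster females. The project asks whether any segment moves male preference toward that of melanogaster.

1. Breed F1 hybrid females by confining melanogaster virgins a few hours old with week-old simulans males, ten females to twenty males. These daughters are the key to the screen. Pure melanogaster females probably present more deterrent cues than one segment can override, so a real effect can score zero. F1 females carry their pheromone, 7,11-heptacosadiene, yet are more acceptable.

2. Pilot melanogaster, F1 and simulans females with duplication-free hybrids and three lines. You need a target that is courted sometimes but clearly disfavored, so that a shift can show. If melanogaster females already draw appreciable courtship, no substitute is needed.

3. Verify that hybrids with the entire melanogaster X reverse the ranking. Otherwise the substitute may not reflect the species difference.

4. Assign half of each line's males to F1 females and half to simulans females. Allow about 80 per half, which gives roughly 80% power for a gap of 25 to 30 percentage points in a panel this size. Spend few males, if any, on melanogaster females.

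5. Film for 30 minutes and score a male positive if he courts in at least three of them. This keeps a passing approach from counting.

6. Calculate each line's fraction courting F1 females minus its fraction courting simulans females. Run Fisher's exact test per line, apply Holm correction for the sixteen tests, and look for positive differences.

7. Use the other lines as the reference. Expect carriers to court about half as often as duplication-free males, or less, perhaps owing to eye markers or the extra DNA. Against that control, an ordinary line can seem shifted.

8. Retest hits with simulans females given either the pheromone or solvent alone, because this isolates the cue.

9. Report cautiously. The approach has a short record, and effects may fade in similar or smaller segments, so test those directly. Negative regions remain open because duplications miss recessive alleles.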